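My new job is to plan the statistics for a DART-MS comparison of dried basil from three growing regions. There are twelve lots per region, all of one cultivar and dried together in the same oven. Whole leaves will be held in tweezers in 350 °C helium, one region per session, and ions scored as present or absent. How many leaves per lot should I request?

Most people would ask whether drying differences could masquerade as geography, but the shared oven deals with that.

What bothers me is that easily broken objects will take turns in a hot flow leading into one detector. Anything torn off can stay along that route, so each reading inherits something from earlier ones. With a region per session, lodged basil flakes could make one lot's unusual ion look typical of its whole region. Extra leaves would just make me more confident in a false marker.

So the count has to wait for a change of holder. Intact dried leaves can char and shed into the inlet, and need enclosing as powders do. I'll specify 10 mg in the tip of a twice-folded 7 cm filter paper, clamped on the gas axis at a fixed height for 30 seconds. Analytes cross the paper and flakes don't. I'll pilot three cones per lot, with regions interleaved and empty cones between lots, then set the final number by how consistently the faintest useful ions clear a signal-to-noise ratio of 3.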